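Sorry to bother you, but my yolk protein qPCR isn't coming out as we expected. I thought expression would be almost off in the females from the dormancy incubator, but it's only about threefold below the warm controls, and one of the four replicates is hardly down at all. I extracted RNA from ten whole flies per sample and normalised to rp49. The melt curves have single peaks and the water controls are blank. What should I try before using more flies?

Threefold may be real, so check how long they were chilled. In newly eclosed melanogaster at 11°C under short days, arrest tends to be deepest around three weeks, and roughly half can carry yolk at 1 to 2 or 6 to 9 weeks. Your high replicate may simply contain more yolky females. Yolk protein transcripts, largely from the fat body, can also persist during arrest.

Then check the raw Cts. If rp49 shifts with equal RNA input, normalisation is suspect, since warm females carry far more ovarian RNA. Rerun the existing cDNA with two more references, such as Act5C and eIF1A. Include no-RT controls, because water blanks and melt curves won't exclude genomic DNA. If they amplify within about five cycles of your samples, treat with DNase and remake the cDNA.

If the result holds, keep that replicate and check its collection records. Next time, chill females within six hours of eclosion, score their ovaries and extract from the carcasses. Your strain's timing may differ, so compare weeks 2, 3 and 4.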